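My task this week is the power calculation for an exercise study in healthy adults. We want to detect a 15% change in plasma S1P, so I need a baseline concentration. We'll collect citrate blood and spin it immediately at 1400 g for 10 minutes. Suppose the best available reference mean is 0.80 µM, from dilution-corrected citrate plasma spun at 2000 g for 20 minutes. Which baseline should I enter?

My instinct is to raise the 0.80 to allow for our gentler spin, but that could be backward. If we remove most platelets, we may read slightly below a long, hard spin. The direction isn't consistent across labs, so I want a local measurement.

I'll ask for several volunteers' blood to be divided between the two protocols, with platelet counts and dilution-corrected S1P on each half. The counts come first, since leftover platelets could shift my baseline most. High counts mean adding a spin of the separated plasma at 15,000 g for 10 minutes before freezing, then redoing the pairs.

Once counts are low, my baseline is 0.80 × exp(mean(ln(ours/reference))) µM, whichever side of 0.80 that falls on. With confirmed platelet removal but no S1P pairs, I could consider a factor of 0.9, giving 0.72 µM, though that would be a guess.

I'll book the paired draws, take 15% of the converted baseline as the target difference, and calculate the sample size from there.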